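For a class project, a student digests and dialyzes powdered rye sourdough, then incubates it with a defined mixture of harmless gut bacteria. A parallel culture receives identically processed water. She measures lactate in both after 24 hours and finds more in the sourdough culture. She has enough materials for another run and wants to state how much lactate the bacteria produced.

Readings like hers arise from three things: the lactate present at inoculation, plus what the bacteria make, minus what they use.

**Question 1. Does the higher reading demonstrate production?**

It does not. Some of the bread's lactate may have survived dialysis, and the water culture cannot correct for that. Lactate could have fallen from a high start and still exceeded the control.

**Question 2. What should she do in the next run?**

She should sample each replicate culture immediately upon inoculation, centrifuge promptly and freeze the liquid for assay. She then calculates C(24) − C(0) for each and subtracts the control's average change from the sourdough's. She reports this net effect with its uncertainty and the initial values. Intermediate samples would help reveal a temporary peak.

**Question 3. Could she borrow a classmate's starting value for wheat sourdough?**

She could not, because similar foods may retain different amounts, and the scant evidence supports no general figure. She can check her own material for carryover by assaying the uninoculated rye digest.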